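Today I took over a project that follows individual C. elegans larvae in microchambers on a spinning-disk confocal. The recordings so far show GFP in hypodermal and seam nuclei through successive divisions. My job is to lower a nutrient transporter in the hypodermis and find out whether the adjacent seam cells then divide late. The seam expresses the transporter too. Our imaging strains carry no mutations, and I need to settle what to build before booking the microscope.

A delay will only be informative if the seam keeps its own transporter. My instinct says that RNAi will cross between touching tissues, but that could badly overstate seam knockdown. A hypodermal hairpin can work strongly while seam fluorescence looks normal, so I will start with our present strains.

I need sense and antisense fragments separated by an intron, under dpy-7syn1. The variant matters especially for these movies, because the native promoter has weak activity in seam cells as they divide.

First I will make a GFP version with a red co-marker. Non-red siblings will set the laser power and exposure for each tissue, and red larvae will get identical settings and frame intervals so that bleaching is comparable. At every stage filmed, I will call each signal absent, reduced or unchanged.

I expect only the hypodermis to fade. Still, modest seam knockdown has not been excluded, and other labs have had mixed experiences with spread. Should the seam fade, I will retest in sid-1 mutants, where recovery implicates transport and continued fading suggests a leaky driver. Otherwise I can move on to the transporter.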